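Evidence that a component is present overstates success whenever function requires something further. The enzyme ETF:QO, added to ready-made lipid vesicles, carries electrons well. Yet ATP synthesis, which also needs a tight membrane, suffers, probably through proton leakage. Anyone measuring only oxygen consumption would approve vesicles that cannot do their job.

**Exercise**

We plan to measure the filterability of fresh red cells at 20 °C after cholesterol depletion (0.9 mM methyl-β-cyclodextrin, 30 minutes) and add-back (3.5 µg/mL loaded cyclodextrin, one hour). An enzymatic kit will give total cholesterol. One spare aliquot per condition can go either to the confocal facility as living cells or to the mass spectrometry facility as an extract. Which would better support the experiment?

**Solution**

So far, the plan verifies only that the missing component has arrived, leaving any subsequent failure invisible. The kit is the counterpart of the oxygen measurement, and correct lipid arrangement may be the further requirement, as tightness is for the vesicles. Mass spectrometry would refine the total and still overstate recovery, inviting us to attribute persistent stiffness to nonspecific damage. The mechanisms differ, however, so a leak test is not the check to borrow.

Choose the confocal facility. These repleted cells regain their cholesterol but still lack cholesterol-enriched rim domains, and they still filter poorly. Clear the cholesterol probe mCherry-D4 of aggregates at 20,000 g for 10 minutes, in medium with 1 mg/mL albumin. Label live cells at 0.55 µM for 25 minutes at 20 °C, wash, and image with spreading time held constant. Accept repletion only when content, domain count and rim fraction (rim domains divided by all domains) all match untreated cells.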